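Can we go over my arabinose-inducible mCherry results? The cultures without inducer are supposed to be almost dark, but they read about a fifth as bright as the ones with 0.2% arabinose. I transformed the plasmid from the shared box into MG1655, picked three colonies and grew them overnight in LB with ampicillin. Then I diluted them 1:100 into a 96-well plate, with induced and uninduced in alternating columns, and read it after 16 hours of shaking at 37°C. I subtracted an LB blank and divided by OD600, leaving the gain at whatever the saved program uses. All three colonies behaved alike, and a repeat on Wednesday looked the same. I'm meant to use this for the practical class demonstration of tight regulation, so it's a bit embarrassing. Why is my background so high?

My best bet is that 16 hours in LB is squeezing your ratio from both ends. As the cells run out of carbon, cAMP rises and the promoter leaks more, so stable mCherry accumulates. Meanwhile, MG1655 eats the arabinose, so induction fades.

Check the reader first, though, because the saved gain could be saturating your bright wells. Reread with the brightest well at about 80% of full scale, and spin down a little of each culture. A white uninduced pellet beside a strongly pink induced one points to the measurement, two pink pellets mean real leak, and two pale ones mean weak induction.

Next time, add 0.2% glucose to the overnights, wash, and grow to an OD600 of about 0.4 in plain LB. Split into 0.2% glucose, no sugar and 0.2% arabinose, then read hourly for six hours. Use a black, clear-bottomed plate with empty columns between treatments to limit crosstalk, and include plasmid-free MG1655, without ampicillin, as your true dark control.

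If induction is weak, move to BW25113 or TOP10, which cannot consume arabinose. If it glows even with glucose, sequence the plasmid, since shared stocks aren't always what the label says, and consider a lower-copy vector such as pBAD33.

For the class, glucose and arabinose pellets make a convincing pair, especially after a night in the fridge to finish maturing.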